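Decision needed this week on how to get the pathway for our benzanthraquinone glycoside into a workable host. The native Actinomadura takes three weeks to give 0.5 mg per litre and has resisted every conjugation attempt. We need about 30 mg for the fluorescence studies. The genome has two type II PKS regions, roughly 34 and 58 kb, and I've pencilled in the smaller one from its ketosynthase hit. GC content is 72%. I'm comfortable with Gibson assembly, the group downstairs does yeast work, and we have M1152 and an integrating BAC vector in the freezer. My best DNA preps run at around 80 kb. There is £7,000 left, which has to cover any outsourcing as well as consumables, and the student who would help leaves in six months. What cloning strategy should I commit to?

Commit to TAR cloning with the yeast group, but check the cluster choice before ordering anything, because a moderate ketosynthase hit reflects ancestry more than product. Spend an afternoon comparing both regions in antiSMASH for glycosyltransferases, deoxysugar genes and angucycline-type cyclases and oxygenases. If the 58 kb region holds the sugar genes and a complete minimal PKS, take that one as the likely source of the whole molecule, even if the smaller matches a related compound's cluster better. This clue does not always hold, so confirm it by production in the host. If it remains ambiguous or a required function is missing, capture both, and note any sugar genes elsewhere that you would need to supply.

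Your 80 kb DNA is adequate for either, although the larger will give fewer positives. Use Gibson assembly to add a yeast centromere, origin and marker to your BAC, plus hooks of 500 to 1,000 bp set a few kb outside the cluster. Cut the genomic DNA near the hooks with Cas9 or enzymes that spare the cluster, and transform spheroplasts with 2 to 3 µg plus about 0.5 µg of linearised vector. Screen 100 to 200 colonies in pools, recover positives in E. coli, and sequence the whole construct with long reads.

Conjugate into M1152 from a non-methylating donor and test three or four media by LC-MS against empty vector and native extract. Expression is the main risk, so build an activator overexpression construct meanwhile and obtain S. albidoflavus J1074 as a second host. If no product appears, try these before concluding that you need the other region, since a complete cluster can stay silent.

I would allow roughly £2,000 for cloning and sequencing and £1,500 for production, leaving £3,500 in reserve. Get a quote now for an outsourced BAC library or capture, and order it if you have no clone by week eight. Cas9 excision with Gibson capture is the best alternative if the yeast group is busy, especially for 34 kb. I would avoid assembling many PCR fragments at 72% GC.

Aim for production by month four, and keep native batches going throughout. At 50% recovery, 30 mg needs about 120 litres of native culture, against 12 litres from a host making 5 mg per litre, but those batches give you a standard and material for pilot fluorescence work.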